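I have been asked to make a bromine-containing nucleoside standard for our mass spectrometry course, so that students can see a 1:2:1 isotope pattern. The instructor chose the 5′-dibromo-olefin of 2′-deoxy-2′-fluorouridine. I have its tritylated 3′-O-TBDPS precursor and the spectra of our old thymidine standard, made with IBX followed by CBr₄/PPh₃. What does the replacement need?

The isotope pattern arises when an intact aldehyde accepts the dibromomethylene group. With unprotected fluorouridine, I could lose nearly everything to a polar byproduct instead, perhaps through reaction of the aldehyde with uracil. Our thymidine success is therefore little reassurance.

I will first benzoylate N3 with benzoyl chloride and diisopropylethylamine in pyridine, while the trityl still shields the alcohol. Only then will I detritylate, check by NMR that the imide NH is gone, oxidize and olefinate. I should budget for losing about half across those last two reactions.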